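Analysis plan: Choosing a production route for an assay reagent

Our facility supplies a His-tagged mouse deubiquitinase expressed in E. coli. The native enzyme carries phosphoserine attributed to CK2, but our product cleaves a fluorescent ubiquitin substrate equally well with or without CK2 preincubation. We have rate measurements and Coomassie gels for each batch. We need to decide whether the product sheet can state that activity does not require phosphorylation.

The existing rates cannot support that statement, because E. coli may have supplied activating phosphate, even to an enzyme lacking a kinase domain. Evidence for this is limited, so a direct test will decide.

Staff will strip an aliquot with lambda phosphatase, repurify it and rephosphorylate half with CK2. Both halves will be compared with untreated and mock-treated enzyme for phosphoserine per tag signal and cleavage rate at equal concentration. The statement will be approved only if activity survives verified phosphate removal. If both measures drop and CK2 restores them, phosphorylation probably supports activity.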